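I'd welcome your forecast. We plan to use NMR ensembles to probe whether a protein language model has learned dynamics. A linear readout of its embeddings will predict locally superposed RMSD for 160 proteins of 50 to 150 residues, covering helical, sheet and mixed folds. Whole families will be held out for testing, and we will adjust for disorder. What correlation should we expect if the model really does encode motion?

Most people would ask about the readout memorising its training proteins, but holding out families deals with that.

I would look instead at the fact that your subtle target travels with a much simpler label. A fitted model uses whatever lowers its error, and if a few categories predict the target, it can succeed by reporting those alone. Success then can't reveal which of the two it has learned.

Language-model embeddings carry secondary structure, and loops usually have higher RMSD than helices or strands, even after disorder is accounted for. So expect a clearly positive correlation whether or not the model encodes motion. You could easily rediscover that it recognises loops and call that dynamics.

The informative outcome is a margin over the ranking coil > strand > helix. Predict those states from sequence with PSIPRED and number them 3, 2 and 1. On each held-out protein, calculate Spearman correlations for the readout and for this rule, giving ties their average rank. Report the median difference and its Wilcoxon signed-rank test, and add secondary structure to your adjustment. Any margin is likely to be modest, since good sequence methods typically score a little under 0.5. For an upper reference, score CABSflex runs from one experimental model per protein, expecting about 0.7. If you do beat the rule, claim better ranking of ensemble variability, as amplitudes and timescales would need relaxation data.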